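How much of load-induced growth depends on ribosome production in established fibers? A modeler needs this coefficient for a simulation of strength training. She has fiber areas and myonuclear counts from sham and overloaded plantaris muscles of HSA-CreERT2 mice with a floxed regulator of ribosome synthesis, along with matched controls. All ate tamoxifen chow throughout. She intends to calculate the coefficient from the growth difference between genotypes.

Overload makes satellite cells differentiate, and differentiation activates the HSA promoter. With tamoxifen present, deletion can follow, probably before fusion. Her coefficient could therefore combine fiber and progenitor effects.

Isolating fibers requires a cohort whose dosing ends about two weeks before surgery. A fiber starting with N0 nuclei, recombined at efficiency e, then keeps e × N0 deleted nuclei. Fusion raises its total to N1, making the intact fraction 1 − e × N0/N1. She should measure the resulting re-expression in situ before fitting. Because support for progenitor deletion is thin and inconsistent across labs, she should also genotype sorted differentiating cells.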